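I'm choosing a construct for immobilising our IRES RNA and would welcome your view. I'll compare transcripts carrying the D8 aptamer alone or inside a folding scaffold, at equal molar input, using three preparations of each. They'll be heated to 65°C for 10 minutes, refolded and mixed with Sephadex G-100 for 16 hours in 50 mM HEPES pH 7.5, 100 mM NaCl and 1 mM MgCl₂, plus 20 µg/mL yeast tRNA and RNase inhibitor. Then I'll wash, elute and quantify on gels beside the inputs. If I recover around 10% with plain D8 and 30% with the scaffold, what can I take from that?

I start with what D8 needs. It was selected as a short RNA binding Sephadex G-100, so the matrix is right, and this buffer supplies salt and magnesium for folding. What is new is the long, structured IRES, which could pair with the aptamer or obstruct it. That could lower capture considerably, but it is exactly what a scaffold should remedy, so it belongs in the comparison. A long RNA also has limited access to bead pores, but both constructs share that limitation.

Next I wonder about degradation during heating and the 16-hour incubation. Ten minutes at 65°C with at most 1 mM magnesium should cause little cleavage, and RNase inhibitor is present. To explain the gap, plain D8 would have to lose about two-thirds of its intact RNA relative to the scaffolded version, which seems unlikely when they share the same IRES.

I would take the result as roughly threefold better recovery with the scaffold under these conditions, and choose that construct. Better aptamer folding or presentation is the likeliest explanation, although recovery alone doesn't measure affinity or establish that the IRES is active. I would budget a little over three moles of input per mole recovered.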